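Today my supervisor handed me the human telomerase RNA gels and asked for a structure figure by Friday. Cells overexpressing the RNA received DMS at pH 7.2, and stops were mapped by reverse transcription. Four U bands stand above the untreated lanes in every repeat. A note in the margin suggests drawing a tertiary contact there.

I can't draw that contact yet. This RNA was made in cells, so those uridines could be pseudouridines, which DMS seems to hit more readily. That link is tentative and not every lab sees it, so I need my own test.

I'll order CMCT, treat RNA that never met DMS, and follow with alkaline reversal, which leaves this carbodiimide on pseudouridine. CMCT-dependent stops at my four positions would favor modification. Friday's figure will keep the bands, labeled as possible pseudouridines or effects of local environment, and I'll fold using A and C.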